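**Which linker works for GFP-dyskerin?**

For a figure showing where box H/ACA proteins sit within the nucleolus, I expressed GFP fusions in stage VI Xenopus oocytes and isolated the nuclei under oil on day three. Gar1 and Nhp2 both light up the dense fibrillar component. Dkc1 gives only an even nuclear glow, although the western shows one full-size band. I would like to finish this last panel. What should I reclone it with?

**Best answer:** Changing the linker or moving the tag is the usual response, but it assumes that the construct is at fault, and a sound dyskerin fusion can give exactly this picture. Your oocytes made their nucleoli before you injected them. Dyskerin sits in the core of the complex, where existing copies probably stay put and leave few openings. Gar1 and Nhp2 can get in without their partner being able to, and a larger dose is unlikely to create vacancies.

Before cloning anything, put the same mRNA into embryos, where cells keep making nucleoli and tagged dyskerin does accumulate. Start with 100–500 pg at the one- or two-cell stage, then reduce it as far as visibility allows. Include Gar1 as a control and image the next day, after gastrulation. Using unwashed nuclei and background-subtracted values, divide nucleolar by nucleoplasmic fluorescence.

A ratio well above one gives you your panel. Slow exchange is an inference from sparse observations, so if Dkc1 also fails in embryos while Gar1 works, revisit the tag.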